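Could your quality filter be removing what you came to find? Users extracting DNA from phenolic-rich roots often reject samples with poor absorbance ratios. Yet soil-kit extracts with such ratios can amplify fungal targets, because the contaminants responsible need not hinder the enzyme at working dilution.

Users comparing bacterial genomes face a computational counterpart. The caller Clair3 marks certain real substitutions as having two alleles, for reasons still unclear, and its strict haploid mode removes them without warning. Both rules insist on a tidy appearance that some valid cases lack, and neither tests what it rejects.

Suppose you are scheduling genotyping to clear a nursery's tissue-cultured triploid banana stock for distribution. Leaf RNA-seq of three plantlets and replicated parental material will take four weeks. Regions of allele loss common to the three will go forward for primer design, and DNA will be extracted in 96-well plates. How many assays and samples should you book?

The booking rests on a shortlist whose rejects will never be tested, so any real case that looks untidy is lost for good. Agreement among plantlets serves as the purity threshold here, and a patchily distributed deletion disappears as quietly as the bacterial substitution. Because banana plantlets can be chimeric or carry different deletions, even the stock's most frequent deletion could go without an assay. You would book too little work and release altered plants as normal.

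Fix the assay count only after comparing each plantlet separately with the parent. Apply the agreement requirement to point markers alone. Count every convincing run of adjacent genes with full or partial allele loss, including runs found in one plantlet, and allow two genomic DNA assays for each. Book dozens of plants to measure prevalence and several organs per plant to detect chimerism. For example, root, rhizome and leaf from 30 plants fill one plate, with six wells left for parental controls and blanks.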